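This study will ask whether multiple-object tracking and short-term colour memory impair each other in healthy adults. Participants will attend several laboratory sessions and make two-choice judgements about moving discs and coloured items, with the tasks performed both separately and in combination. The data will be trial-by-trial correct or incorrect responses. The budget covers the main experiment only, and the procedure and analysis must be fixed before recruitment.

**Design.** The tasks will start together, be probed together and require a single answer. Inserting tracking into the memory delay often yields a memory cost with no tracking cost, even with calibrated tasks, and would give a weak test of independence.

**Calibration.** Each task will be calibrated alone for each participant. We will set disc speed first, within 2–20 degrees per second, and then colour count, within 3–7, with the discs moving at the chosen speed. Each task will receive 50 broadly spaced trials and 50 near threshold. We will aim for 70% correct, anticipating about 75% after practice.

**Trials.**

1. The memory colours and ten black discs will appear together on grey for about 1.2 seconds, with white rings marking five targets.
2. The rings will vanish, and the memory discs will turn white and remain stationary through several seconds of tracking. Objects will stay at least 2.5 degrees apart.
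3. Motion will stop and both probes will appear. One tracking disc will be ringed, and it will be a target on half the trials. The colours will return, with one new colour on half the trials.
4. Only then will one randomly chosen question be asked.

**Sampling.** Single-task blocks will use identical displays. Each participant will supply about 250 responses per task at each load, single and dual.

**Analysis.** We will fit logistic regressions with task, load and their interaction. Each cost will equal logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. We will report individual estimates alongside the group's, including those that miss corrected significance thresholds, because averaging can hide tracking costs.

**Interpretation.** We anticipate losses of roughly 10 to 20 percentage points in each task. Since a shared onset may introduce competition at encoding, we will make no claim about shared storage. Reliable costs in both tasks will be reported as mutual interference.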